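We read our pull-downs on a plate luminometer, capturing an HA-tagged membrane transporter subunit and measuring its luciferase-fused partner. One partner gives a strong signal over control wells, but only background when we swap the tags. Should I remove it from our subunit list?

Keep it for now, because true subunits can be recovered in just one orientation, whatever the readout. Let native PAGE of gently solubilized membranes lead the decision. Blot for both proteins beside untagged cells, since anti-HA alone can produce a large, complex-like band. Reproducible co-migration plus your specific capture supports membership. If the partner's band is absent, lower the detergent stepwise before retagging, excluding it or calling it merely associated, as detergent can remove one subunit from an otherwise intact complex. Findings differ among labs, so check that depleting the bait removes the partner's band.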